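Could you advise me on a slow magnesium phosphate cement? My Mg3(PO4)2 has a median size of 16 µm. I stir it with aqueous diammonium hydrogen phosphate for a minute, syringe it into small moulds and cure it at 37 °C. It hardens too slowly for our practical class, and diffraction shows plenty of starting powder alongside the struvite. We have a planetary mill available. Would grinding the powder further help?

Slow hardening and leftover powder commonly arise because large grains offer little surface for dissolution. Grinding can backfire in water-free glycerol pastes, where fines apparently hinder incoming water and favour dittmarite over the more hydrated struvite. Your liquid is an aqueous solution, however, so water surrounds the grains from the start.

Go ahead and mill. Prepare two finer grades, measure their sizes, and mix them at your present powder-to-liquid ratio. Compare setting times and diffraction patterns at equal ages, then choose a grade that leaves enough time to fill the moulds.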